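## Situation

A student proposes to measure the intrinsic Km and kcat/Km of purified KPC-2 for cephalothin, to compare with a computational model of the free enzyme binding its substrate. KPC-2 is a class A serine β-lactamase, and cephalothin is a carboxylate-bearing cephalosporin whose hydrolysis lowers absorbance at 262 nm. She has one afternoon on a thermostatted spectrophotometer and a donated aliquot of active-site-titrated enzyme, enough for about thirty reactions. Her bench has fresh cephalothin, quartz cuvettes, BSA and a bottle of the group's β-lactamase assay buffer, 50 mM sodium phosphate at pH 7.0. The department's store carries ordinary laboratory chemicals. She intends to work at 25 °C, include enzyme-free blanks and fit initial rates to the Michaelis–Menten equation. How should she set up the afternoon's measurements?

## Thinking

The Km she records will be the cephalothin concentration giving half the maximal rate in her cuvette. To match the model, absorbance must track hydrolysis, and the enzyme awaiting substrate must really be free.

The optical part looks manageable. Blanks cover spontaneous hydrolysis, and complete hydrolysis of a known concentration gives the absorbance conversion. Titration establishes the active enzyme concentration, and a little BSA in the diluent limits adsorption.

Whether the enzyme is free is less certain. I know that class A β-lactamases hold the substrate's carboxylate in a polar pocket that can also accommodate anions such as phosphate and sulfate. At 50 mM, phosphate would outnumber cephalothin hundreds of times or more, so even weak binding could matter. Competition would raise Km and lower kcat/Km by the same factor, while leaving a perfectly convincing hyperbola. Neither blanks nor replicates would expose it. I don't know the affinity for KPC-2, so this is a plausible risk whose size needs measuring.

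Switching to HEPES or MOPS would not settle it, because their sulfonates may occupy the same pocket. Simply diluting the phosphate would also change ionic strength. Varying phosphate at matched ionic strength is more informative, although the chloride used for matching may itself bind weakly.

I would therefore have her prepare 5, 20 and 50 mM phosphate, each adjusted to pH 7.0, with sodium chloride bringing the weaker buffers to the ionic strength of the strongest. Even 5 mM should absorb the acid released during initial rates. She can spend three reactions finding a suitable enzyme dose and substrate range within the instrument's linear absorbance range, then run eight cephalothin concentrations in each buffer at 25 °C, interleaved and with her blanks. That leaves about three for repeats.

If the fitted constants agree across buffers, she can pool them. If Km rises with phosphate while kcat holds steady, she should extrapolate Km and Km/kcat linearly to zero phosphate and use those intercepts for comparison with the model.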